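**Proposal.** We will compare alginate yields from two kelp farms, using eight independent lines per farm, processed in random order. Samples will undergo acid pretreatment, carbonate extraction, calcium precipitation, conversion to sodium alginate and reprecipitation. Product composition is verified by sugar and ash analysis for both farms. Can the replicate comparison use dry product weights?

**Review.** Day-to-day drift is the obvious concern, but random processing order keeps it from systematically favouring either farm.

The analysis equates a precipitate's mass with one compound, which inflates yield wherever other substances make up much of the solid. Calcium pellets taken straight from very dilute acid or alkali extracts can be mostly non-alginate, with more fucose than mannuronic acid. Those weights may be severalfold too high, and must give way to sugar measurements.

Here, however, carbonate extraction and reprecipitation give a purified product whose composition is verified for both sources. Its weight is therefore a reasonable measure of alginate recovered. Proceed as written: divide dry product mass by dry starting seaweed mass, treat each line as one replicate, and report the difference between farms with its confidence interval.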